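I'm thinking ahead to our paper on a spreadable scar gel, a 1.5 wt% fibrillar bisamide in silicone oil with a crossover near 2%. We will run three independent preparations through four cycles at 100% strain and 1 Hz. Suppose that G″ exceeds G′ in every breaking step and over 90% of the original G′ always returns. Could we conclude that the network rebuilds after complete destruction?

Reviewers usually ask first about reproducibility, which your independent preparations would cover. I would look at the word "complete", because you would be inferring how much structure is lost from how the sample behaves under load. Things can flow because large, intact pieces move past each other, and rejoining those pieces is a smaller feat than making them anew. Repeating the same treatment doesn't distinguish the two.

Your pieces would probably be surviving stretches of fibre network. Readers would take their reconnection as a promise that the gel resets on skin, where spreading imposes much greater strain and recovery could be far lower.

You could claim repeatable healing after 100% strain, and no more. G″ can exceed G′ without the network being destroyed, and a gel that passes your test may regain very little after several hundred percent. Before drafting, run a staircase from 100% to 700% in 100% increments, with 3 minutes of breaking and 30 of recovery. Then repeat your four-cycle experiment on fresh samples at 700%, changing nothing else. Publish mild and severe recovery together, each with its strain and duration.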